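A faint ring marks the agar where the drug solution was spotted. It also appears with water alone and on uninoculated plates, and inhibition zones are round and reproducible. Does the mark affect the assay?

No, the mark is very unlikely to affect your assay. It appears with water alone and without cells, so it comes from the spotting itself, and round, reproducible zones show that the drug is diffusing evenly. A drop commonly leaves a faint outline as it soaks in, by slightly altering the agar surface or moving traces of dissolved material to its edge.

Carry on as you are, with a few ordinary habits.

1. Keep the spot volume constant and let the drops soak in before moving or inverting the plates.
2. Measure to the edge of growth, ignoring the ring. If you use software, check on a few images that it picks the right boundary.
3. Keep a water or solvent spot as your routine negative control. The lawn should grow across it normally.

The only time to take extra care is at very low doses, when a zone may be no wider than the drop itself. Compare those with the control spot before scoring them as inhibition.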